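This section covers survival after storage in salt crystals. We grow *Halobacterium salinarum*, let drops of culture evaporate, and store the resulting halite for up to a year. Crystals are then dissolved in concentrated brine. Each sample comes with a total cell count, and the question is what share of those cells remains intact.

Use propidium monoazide (PMA) qPCR on spheroplasts, because dosing the brine directly overstates survival.

1. Transfer pelleted cells to 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. High salt impairs PMA, and sucrose lets you reduce it without lysis.
2. **Treat with 5 mM EDTA for 10 minutes.** This dismantles the S-layer, an apparent barrier to dye. Live rods should turn round. Without it, expect only about six cycles of dead-cell suppression.
3. Split the sample and add 50 µM PMA to one half. Give both 10 dark minutes for uptake, then 40 minutes at 470 nm on ice to fix the dye to DNA.
4. **Lyse tenfold in water and amplify about 580 bp.** Short targets often escape modification, leaving only about three cycles.
5. Require a Ct shift near zero for live controls and at least ten for killed ones, which shows that the dye is selective.
6. Report 2^−(sample shift − live shift). Compare with colonies from unprocessed aliquots, because stored cells' tolerance of this treatment is unproven.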